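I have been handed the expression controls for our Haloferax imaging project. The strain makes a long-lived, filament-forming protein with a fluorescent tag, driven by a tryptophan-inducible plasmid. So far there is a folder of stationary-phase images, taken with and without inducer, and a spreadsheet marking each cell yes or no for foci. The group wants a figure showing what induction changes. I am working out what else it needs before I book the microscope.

What can a yes or no tell me? The promoter leaks in stationary phase, and a stable protein that assembles readily probably needs few molecules to show up. Both columns could therefore say yes equally often. Yet I should expect several small specks without inducer and one large body, roughly ten times brighter, with it. Treating those as equivalent would be my biggest mistake.

So the spreadsheet needs spot count, size and intensity, with rings in their own category. I will also calculate cellular intensity as mean pixel value minus background and put it on a log plot with plasmid-free cells.

Can I call the induced pattern normal localization? Probably not. Even modest induction, kept up throughout growth, leaves foci that may survive 18 hours of regrowth, which suggests aggregates. Specks from leak should be gone by about 12. I will image at 0, 6, 12 and 18 hours after dilution, and cut the dose or duration if bright single bodies remain.

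That means new cultures. My precultures must have no tryptophan, so I first need to verify trpA on the chromosome or plasmid. Otherwise the required supplement would itself be an inducer. At dilution I will split the culture, leave one part uninduced for 12 to 18 hours as my low baseline, and try doses up to 0.25 mM in the rest.

At the microscope, every sample gets the same settings, with room for at least a tenfold difference and no saturated pixels. Scaling the figure to the induced cells may make the controls look blank, so I will include a second panel labelled as rescaled. Its maximum can start at a tenth of the induced maximum above background.

The tenfold figure has thin support and may partly reflect plasmid backbone. I will measure our own ratio with one backbone and adjust the panel accordingly. Without biochemistry, my legend will say "probable aggregates".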